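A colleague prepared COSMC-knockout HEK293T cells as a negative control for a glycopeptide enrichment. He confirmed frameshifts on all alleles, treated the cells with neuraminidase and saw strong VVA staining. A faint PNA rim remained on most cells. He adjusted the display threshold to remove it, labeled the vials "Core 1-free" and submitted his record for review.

The label goes beyond the evidence, because that rim may be real Core 1. Lectin evidence suggests that the presumed pseudogene COSMC2 weakly chaperones the synthase C1GALT1 even after COSMC is completely lost. He should stain a C1GALT1 knockout of the same line alongside his clone, using neuraminidase and long matched exposures. Staining above that control probably represents Core 1, and its loss after deleting COSMC2 would implicate the backup. For now, the vials should read "Core 1 strongly reduced." A true negative requires a verified knockout of the synthase or both chaperones.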